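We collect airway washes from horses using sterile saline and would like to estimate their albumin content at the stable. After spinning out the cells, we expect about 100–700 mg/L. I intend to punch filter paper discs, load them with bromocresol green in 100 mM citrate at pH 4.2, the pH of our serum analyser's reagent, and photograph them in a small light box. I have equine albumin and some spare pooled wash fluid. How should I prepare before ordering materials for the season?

Make your first discs with 2.5 mM bromocresol green in 10 mM citrate at pH 5. The analyser's pH suits a liquid reagent and gives a pale blank. Once the dye is dried on filter paper, a pH near 4 may deliver only a third to a half of the slope available at pH 5, which would blur the differences between horses. The reason has not been established, though the stock buffer may not fix the spot's pH, particularly when dye outweighs buffer.

First, prepare discs at pH 4, 5 and 6, all with 10 mM citrate. Make equine albumin standards in saline from zero to 1000 mg/L. Test every level on three discs of each kind on the same afternoon, with the exposure locked, and extract the red channel from photographs taken at 15 minutes.

Second, fit a line for each pH. Work out the detection limit by multiplying the intercept's standard deviation by 3.3 and dividing by the absolute slope. Take the steepest condition that stays linear across your expected concentrations and has an adequate detection limit. Some green in the blank is acceptable. Be wary of pH 6, which may lose linearity at your low end.

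Third, compare 10, 25 and 50 mM citrate at that pH. Extra buffer is costly with this dye. Expect to lose about a third of the slope at 50 mM, while your proposed 100 mM may bend the curve. If you settle on a very different strength, repeat the pH comparison.

Fourth, add the standards to pooled wash fluid and compare the response with that in saline, allowing for the pool's own albumin. If the fluid's buffering pushes readings upwards, try more citrate or a lower pH. Finish by checking recovery from individually spiked washes.

The starting recipe has limited support, all of it with bovine albumin, so complete these equine checks before ordering in bulk.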